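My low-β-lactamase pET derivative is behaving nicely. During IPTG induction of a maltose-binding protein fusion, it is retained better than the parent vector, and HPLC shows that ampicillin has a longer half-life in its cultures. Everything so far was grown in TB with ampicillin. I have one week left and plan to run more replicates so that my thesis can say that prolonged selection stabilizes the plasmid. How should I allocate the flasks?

Give half of them to antibiotic-free cultures, since replicating your present condition cannot establish that claim. Run both vectors with and without ampicillin and IPTG, plating at induction, every few hours, and overnight. At each time, subtract the parent's carrier fraction from the derivative's. An advantage that fades without ampicillin supports selection, while an equal advantage rules it out as the explanation. Expect that it may persist, because producing less marker can matter even beside a costly fusion protein. Present that lighter burden as your leading, unproven hypothesis, and give the half-life its own paragraph.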